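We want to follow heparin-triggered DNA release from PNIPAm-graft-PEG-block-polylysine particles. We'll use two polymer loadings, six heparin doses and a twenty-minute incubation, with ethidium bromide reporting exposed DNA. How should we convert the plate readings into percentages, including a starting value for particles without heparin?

Your comparison assumes that the dye performs equally in different mixtures. When an experimental condition alters the reporting step, that change gets assigned to the process under study. Gut organoids from microbially colonized mice can glow brighter with calcein, suggesting weaker dye export, when possibly they just activate more dye.

Your complicating ingredient is the copolymer, which can lower ethidium fluorescence by around 25% without DNA, on preliminary evidence. Taking dye alone as zero could make partly exposed DNA look fully sealed at the start.

For each polymer loading and heparin dose, prepare an otherwise identical well lacking DNA. Subtract its reading from the sample's, divide by free DNA minus dye alone, and multiply by 100. Report this as relative dye accessibility, and confirm actual release on a gel.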